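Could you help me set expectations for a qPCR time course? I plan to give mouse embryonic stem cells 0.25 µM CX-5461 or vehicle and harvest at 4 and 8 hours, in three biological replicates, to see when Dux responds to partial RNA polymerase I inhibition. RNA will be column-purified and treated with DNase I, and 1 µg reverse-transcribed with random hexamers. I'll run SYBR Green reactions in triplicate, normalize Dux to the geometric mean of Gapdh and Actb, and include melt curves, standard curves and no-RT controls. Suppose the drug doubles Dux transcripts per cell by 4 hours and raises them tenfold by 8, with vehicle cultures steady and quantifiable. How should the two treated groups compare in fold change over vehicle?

Let's follow a treated cell from the moment the drug arrives. Within roughly the first hour, it makes less pre-rRNA and its nucleoli begin to reorganize. It still holds its existing ribosomes, which last for days, and polymerase II keeps making Gapdh and Actb messages. Over the next few hours Dux accumulates. Provided we lyse promptly at harvest, the cell has no drug-free wait in which to reverse that response.

We might worry that loading 1 µg of mostly ribosomal RNA distorts the comparison. With a doubling time of roughly 12 to 16 hours, even a complete block would leave the culture only about 30 to 40% short of the vehicle's rRNA by 8 hours, and partial inhibition would do less. More importantly, any resulting enrichment of mRNA applies equally to Dux, Gapdh and Actb, so it cancels in our ratio.

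What would not cancel is a change in the reference transcripts themselves. Our cell may activate p53 and slow its cycle, and a minority of its neighbours will start entering a two-cell-like state. However, both reference messages are abundant and fairly long-lived, so their culture average should move little in this window. A rough 20% fall by 8 hours would turn tenfold into 12.5-fold. To erase the difference between the time points, the references would have to rise fivefold between 4 and 8 hours, which is implausible.

So we should expect about twofold over matched vehicle at 4 hours and about tenfold at 8 hours, making the later fold change roughly five times the earlier one. At near-perfect efficiency, those correspond to ΔΔCt values of about −1 and −3.3, a gap of 2.3 cycles. The 4-hour response will be the smaller, less sharply resolved signal, while the 8-hour response should be clear.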